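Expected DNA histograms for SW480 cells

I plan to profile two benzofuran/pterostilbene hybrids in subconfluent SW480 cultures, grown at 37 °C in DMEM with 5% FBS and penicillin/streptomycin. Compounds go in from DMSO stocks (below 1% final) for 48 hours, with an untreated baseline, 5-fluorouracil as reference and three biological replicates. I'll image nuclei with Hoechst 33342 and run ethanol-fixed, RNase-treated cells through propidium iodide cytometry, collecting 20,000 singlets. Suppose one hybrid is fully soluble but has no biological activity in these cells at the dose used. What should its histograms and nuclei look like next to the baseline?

If the hybrid is soluble and inactive, the only biologically relevant difference from your untreated wells is the DMSO, so that is the first thing to size up. DMSO can slow growth, increase the G1 fraction and eventually kill cells, but clear effects in robust carcinoma lines generally need around 1 to 2% or more. At a typical 0.1 to 0.5%, I would expect little to see in SW480 after 48 hours. Just under 1%, a shift of a few percentage points is possible, but pronounced arrest or widespread nuclear fragmentation is unlikely. A matched DMSO well would be useful if you work near that limit or want to interpret small shifts.

The other possibility is optical, since conjugated stilbene and benzofuran structures can fluoresce under ultraviolet light without doing anything biologically. To mislead you, that signal would have to rival bright nuclear Hoechst staining and resemble condensed chromatin. A faint cytoplasmic haze is more likely, if anything appears. For cytometry, ethanol fixation and washing should extract most of the compound, and propidium iodide is excited and read at much longer wavelengths, so interference there should be negligible.

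You should therefore see histograms that essentially overlay the baseline, with a dominant G0/G1 peak, an S-phase plateau, a smaller G2/M peak at about twice the G1 fluorescence, and the same low sub-G1 fraction. SW480 is aneuploid, so use the baseline's own G1 position as your reference. The nuclei should be similar in number, size and staining, mostly intact and round or oval, with the occasional mitotic or apoptotic figure found in any growing culture. The 5-fluorouracil wells, at an effective dose, should stand apart from both, with fewer cells and probably accumulation around G1/S or within S phase.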